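A well with no plaques after a week seems to say that the drug killed every parasite. Yet Toxoplasma with faulty mitochondrial DNA repair can survive atovaquone, and simply need about twelve days to clear visible patches in the host cells.

Leaves engineered to make the plastic PHB in their cytosol invite a similar mistake. At three to five days, when fluorescent reporters are brightest, a working construct may show no product, probably because polymer builds up slowly. In both cases, a timetable suited to something quick records something slow as a failure.

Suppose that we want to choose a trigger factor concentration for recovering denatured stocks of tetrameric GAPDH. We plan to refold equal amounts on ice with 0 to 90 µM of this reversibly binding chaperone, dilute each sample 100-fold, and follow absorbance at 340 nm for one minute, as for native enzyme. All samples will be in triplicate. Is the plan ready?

That minute, like the week and the early harvest, was chosen for a fast performer. Native GAPDH works immediately, whereas subunits held by trigger factor can be almost fully folded and still have to assemble. After dilution, the chaperone keeps recapturing them, so activity can climb for ten minutes or more. More chaperone means a longer lag and a worse undercount, and we could reject a concentration that recovers enzyme well.

Here the wait is also limited by the substrate in the cuvette, so amend the plan as follows.

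1. Pilot the 90 µM sample with ample substrate. Start immediately and read every 10–15 seconds, allowing 30–60 minutes at first and continuing until the slope stops rising.
2. Record the series for that long, keeping enzyme concentration and dilution identical.
3. Fit each trace's steepest sustained linear segment.
4. Calculate percent yield as 100 × (sample slope − blank slope)/(steepest native slope − blank slope), using equal amounts of enzyme. If substrate runs low during the lag, report a lower bound.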